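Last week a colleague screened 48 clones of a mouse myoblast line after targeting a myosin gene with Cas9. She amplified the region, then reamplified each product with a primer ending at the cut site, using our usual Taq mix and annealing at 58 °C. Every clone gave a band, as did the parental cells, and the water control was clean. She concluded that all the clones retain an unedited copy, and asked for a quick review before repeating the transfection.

She should first test both annealing temperature and magnesium on wild type and sequenced mutants, including a one-base indel. At the usual 1.5 mM MgCl₂, Taq can extend her primer on small-indel alleles, so she may be about to discard biallelic mutants.

A hotter annealing step in her present mix may suffice at 16–30 cycles. Labs disagree on this, so she needs to check it with her own gradient. Alongside it, she should titrate MgCl₂ in magnesium-free buffer at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, holding template constant and dNTPs at 200 µM. She should work just above the concentration where wild type fails, with wild type amplifying in three repeats and mutants blank. This narrow window, often 0.8–1.0 mM, can stay selective over 40–45 cycles while detecting about 1% wild type, which a dilution series will check.

She can then rescreen under standard and selective conditions, and sequence clones that have a first-round product but no selective band. The new transfection can wait.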